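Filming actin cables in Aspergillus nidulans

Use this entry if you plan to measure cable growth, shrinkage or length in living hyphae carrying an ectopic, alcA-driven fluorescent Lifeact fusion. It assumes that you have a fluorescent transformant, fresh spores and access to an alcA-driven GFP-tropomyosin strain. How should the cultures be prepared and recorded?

1. **Grow overnight at 28°C in minimal medium containing 2% threonine and 0.01% glucose.** The customary 2% glycerol can yield enough Lifeact to slow cables about sixfold in healthy-looking cultures. The mixture lowers expression and largely restores dynamics in SNT95, so start there with similar strains.
2. **Dispense the glucose accurately.** Leaving it out causes swollen tips and extra branches, whereas 0.1% nearly abolishes the signal.
3. **Film for 30–60 s at 100–200 ms intervals, and score only cables in focus.** They remain visible despite losing over nine-tenths of the tip fluorescence.
4. **Run the separate GFP-tropomyosin reference on 2% glycerol.** It shows no clear cables in the mixture, and two markers sharing a cell can agree on artificially stabilized cables.
5. **For absolute rates, compare glycerol with threonine at several glucose levels near 0.01%.** Copy number and integration site may shift the optimum. If cables become faster and shorter as they dim, adopt the dimmest trackable condition. If they remain slow or vanish first, try a verified single-copy transformant or GFP-tropomyosin.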